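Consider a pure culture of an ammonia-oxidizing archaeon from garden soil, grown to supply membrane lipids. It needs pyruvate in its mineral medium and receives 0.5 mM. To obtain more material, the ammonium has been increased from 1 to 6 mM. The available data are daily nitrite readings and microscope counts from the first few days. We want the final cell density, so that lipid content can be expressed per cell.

Nitrite records ammonia oxidized. If each millimolar formed supports Y new cells per mL, density X follows nitrite N as

X = X₀ + Y(N − N₀),

where Y is the early increase in cells divided by the increase in nitrite.

This assumes that oxidation keeps supporting division. However, active cells also release peroxide, and removing it consumes pyruvate. If q moles are spent per mole of nitrite, a supply P lasts until N − N₀ = P/q. Beyond that point, growth can stop while oxidation continues, giving approximately

X = X₀ + Y × min(N − N₀, P/q).

Thus, if growth ends halfway through oxidation, the first equation doubles the true gain in cells, with no warning from nitrite.

To keep that equation valid for total ammonium A, we need P ≥ qA. Pyruvate must therefore scale with ammonium. Since q is unknown, borrow the working recipe for Nitrososphaera viennensis, P ≥ A/2, which means 3 mM here. Check it with late counts, because this isolate may differ. For the culture already grown, divide lipid by a direct count at harvest.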